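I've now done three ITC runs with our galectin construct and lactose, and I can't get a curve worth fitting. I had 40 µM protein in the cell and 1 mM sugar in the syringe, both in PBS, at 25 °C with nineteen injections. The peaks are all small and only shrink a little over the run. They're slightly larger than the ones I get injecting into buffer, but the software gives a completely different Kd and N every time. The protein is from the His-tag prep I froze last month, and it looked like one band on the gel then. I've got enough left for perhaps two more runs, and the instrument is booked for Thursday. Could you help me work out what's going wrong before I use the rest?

Your lactose is most likely too dilute. Galectins typically bind it with a Kd of roughly 100 to 500 µM, and your titration only reaches about 200 µM in the cell. That gives shallow, incomplete curves that cannot determine both N and Kd.

1. Keep 40 µM protein and use 20 mM lactose, aiming for about 90% saturation or better. Discard a small first injection and subtract an identical lactose-into-buffer run. Fix N at 1 per binding domain. Expect a steady decay rather than a sigmoid, with a reliable Kd but an enthalpy that depends on the active protein concentration.
2. Some protein may be inactive, which a gel won't reveal. Before Thursday, spin a thawed aliquot, remeasure A280, and check that a little binds lactosyl-Sepharose and elutes with lactose. Galectin-1 is especially prone to oxidation, so include 1 mM TCEP or 2 mM mercaptoethanol if that is yours.
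3. Leftover imidazole or buffer mismatch can obscure small heats. Dialyze overnight and dissolve the lactose in the final dialysate the day before, so its anomers equilibrate.

Run once before committing the rest. Larger early peaks that decay toward the blank confirm the concentration problem. If they decay but remain noisy, concentrate the remaining protein and use fewer, larger injections. If they match the blank, make fresh protein or try a tryptophan fluorescence titration, which needs very little.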